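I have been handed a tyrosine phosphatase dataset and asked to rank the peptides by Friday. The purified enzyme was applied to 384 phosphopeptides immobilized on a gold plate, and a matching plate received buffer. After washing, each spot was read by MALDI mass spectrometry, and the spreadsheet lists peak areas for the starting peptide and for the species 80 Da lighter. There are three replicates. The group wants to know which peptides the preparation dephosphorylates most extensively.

I will calculate conversion at each spot, compare it with buffer, and rank the peptides as requested. Conversion is the product peak area divided by the sum of the product and starting peak areas. I will subtract the matching buffer value, average the replicates and show their spread.

Is there any reason to distrust a simple comparison with buffer? There would be if these spots had been read with a phosphotyrosine antibody. An enzyme that stays on a peptide can hide it from the antibody, so a spot can fade with its phosphate still attached. I would then want an inactive mutant, a stain for retained enzyme, a stripped array and product measurements in solution before naming substrates.

But my spreadsheet already contains the product. A shift of 80 Da is what removal of the phosphoryl group gives, and protein merely sitting on a spot cannot create that peak. Masking controls would add nothing here.

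I will flag weak spectra as usual and call the values apparent conversions, since the two forms may ionize differently. The ranking will apply to the peptides on this plate.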